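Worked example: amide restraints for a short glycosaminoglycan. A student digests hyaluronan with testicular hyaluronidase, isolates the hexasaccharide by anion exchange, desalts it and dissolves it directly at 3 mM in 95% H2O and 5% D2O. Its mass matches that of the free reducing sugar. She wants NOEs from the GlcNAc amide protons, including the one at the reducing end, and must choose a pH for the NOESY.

The customary choice is about pH 6, which can be far too low when a sugar has been reductively aminated with 2-aminobenzoic acid. Observing that label's aniline NH together with the linker amide calls for a screen up to about pH 10, with 9.4 the leading candidate. This hexasaccharide, however, is unmodified and has no aniline NH. Base would only speed amide exchange and risk epimerizing or degrading the reducing end. Adjust the sample to pH 6, confirm sharp amide signals in a 1D spectrum, and record the NOESY.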